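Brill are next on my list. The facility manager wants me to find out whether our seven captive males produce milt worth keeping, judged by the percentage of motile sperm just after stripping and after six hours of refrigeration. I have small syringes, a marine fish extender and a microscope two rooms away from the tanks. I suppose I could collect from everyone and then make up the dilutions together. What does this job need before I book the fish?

A quick run could have me blaming the males for motility that I had lost in the syringe. In cultured Senegalese sole, milt collected dry and diluted a few minutes later swims less well, and keeps less well in the fridge, than milt drawn directly into extender. Early activation by undiluted urine is the likely cause. Whether brill benefit in the same way is unsettled, but changing the order costs me almost nothing, so I will start there.

The sole recipe is 200 µl of modified Leibovitz in a 1 ml syringe, with 50 µl of milt drawn into it. I will borrow that ratio of four parts to one for our extender and fill the syringes before anaesthetizing anything. Each sample goes on ice as soon as I have it. For scoring I will activate 1 µl with 19 µl of seawater, and I will write down the zeros too.

I am booking all seven males, with a filled syringe for each, a first reading within about 30 minutes, and a second after six hours at 4°C.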